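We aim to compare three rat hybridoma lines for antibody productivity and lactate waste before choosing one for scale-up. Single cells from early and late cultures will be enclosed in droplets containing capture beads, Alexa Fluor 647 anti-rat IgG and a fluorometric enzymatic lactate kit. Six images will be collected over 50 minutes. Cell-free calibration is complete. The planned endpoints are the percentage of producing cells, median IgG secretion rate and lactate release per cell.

Before calculating any secretion rate, we will compare whole-droplet A647 loss in live cells encapsulated with and without the kit, for every line and culture age. Mouse B cells can destroy this signal when the kit is present, which calibration cannot detect and bead ratios can conceal. That evidence covers one dye and one kit, so our hybridomas may prove unaffected.

Percentage loss will equal 100 × (first intensity − lowest later intensity) / first intensity. The threshold will be the median plus three standard deviations among occupied, kit-free droplets. Droplets exceeding it will be reviewed for tracking and stitching faults.

Adjacent empty droplets will measure bleaching, and lactate-spiked cell-free droplets will test the kit chemistry. A diagnostic arm will receive about 10 mM N-acetylcysteine for 30 minutes before encapsulation and throughout imaging, to see whether fading returns to baseline.

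We will tabulate flagged fractions by condition and code their IgG as unmeasurable. Because unequal exclusion could reorder the lines, we will compare unflagged producer frequencies and rates against kit-free results. Wherever fading is frequent, kit-free results will supply the IgG endpoints.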